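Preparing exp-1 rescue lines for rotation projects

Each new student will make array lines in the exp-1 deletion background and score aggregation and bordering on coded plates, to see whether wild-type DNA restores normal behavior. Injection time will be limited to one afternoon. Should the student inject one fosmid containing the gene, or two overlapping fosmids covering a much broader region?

The readout is exp-1 social behavior, for which two fosmids spanning 70 kb rescue effectively while neither does alone. Choose the pair.

1. Combine WRM0620bF02 and WRM066cE09, each at 10 ng/µL, with Pelt-2::GFP at 4.5 ng/µL, because this recipe reliably restores both behaviors.
2. Keep the recipe intact, because omitting a clone changes dose and gene content as well as span.
3. Score at least three independent lines, because arrays differ.
4. If you later test one clone, run the pair beside it at matched dose, so that a failure does not discredit the gene.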